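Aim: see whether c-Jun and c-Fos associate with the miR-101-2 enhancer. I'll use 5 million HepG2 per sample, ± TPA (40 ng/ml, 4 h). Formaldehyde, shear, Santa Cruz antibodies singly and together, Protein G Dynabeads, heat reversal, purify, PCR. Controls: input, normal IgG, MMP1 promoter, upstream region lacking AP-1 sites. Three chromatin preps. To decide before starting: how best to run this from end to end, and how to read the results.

Enhancer DNA could come down simply because chromatin sticks to antibodies or beads. Normal IgG measures that background, and the upstream region shows whether each specific antibody recovers DNA indiscriminately, so stickiness should not pass as selective enrichment. Recovery through a crosslinked partner still counts as association, which is all I am asking. The design is adequate.

I'll treat with TPA or vehicle for 4 h, fix in 1% formaldehyde for 10 min, and quench with 125 mM glycine. After lysis with protease inhibitors, I'll shear to 200–500 bp, check the size and save 1–2% as input. Equal chromatin aliquots get about 2–5 µg antibody or matched IgG overnight at 4 °C, then beads for 2 h. Low-salt, high-salt, LiCl and TE washes precede elution, overnight reversal at 65 °C, RNase, proteinase K and purification. I'll run qPCR on all three regions and calculate percent input for each prep.

MMP1 should be enriched, especially after TPA; if it is not, a negative enhancer result is uninformative. The combined antibodies recover DNA carrying either protein, so they do not demonstrate co-occupancy.

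A factor associates with the enhancer if its antibody enriches that region over both IgG and the upstream region across the three preps. Greater enrichment after TPA means induced recruitment, while similar enrichment in both conditions means constitutive association.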